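Staining Hydra for actin cups is supposed to give a handy estimate of fluid uptake. Yet I read that gadolinium multiplies the cups in intact animals without detectably adding dye-filled vesicles. Whether cups abort or the vesicles just stay dim is unresolved. What I take from this is that a plentiful intermediate needn't yield a plentiful product.

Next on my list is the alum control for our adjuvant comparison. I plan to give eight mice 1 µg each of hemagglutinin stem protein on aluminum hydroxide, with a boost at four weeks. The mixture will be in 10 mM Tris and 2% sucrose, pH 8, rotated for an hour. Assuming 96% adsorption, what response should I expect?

I'm tempted to say a strong one, but that would be reading the end of a process from its start. Adsorbed protein is my cup count, and IgG my vesicle yield. The resemblance is only logical, so I need a fact about alum too: with this antigen, nearly salt-free formulations bind well and immunize badly. I should expect low titers, which would make any rival adjuvant look unduly good. The evidence is too thin for me to put a number on the shortfall.

I'll make the control in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, allowing for dilution by the gel, and reassay adsorption and epitopes. If I can get more mice, their antibody responses at three antigen doses will decide between the buffers. Otherwise the salted version gets the single arm.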